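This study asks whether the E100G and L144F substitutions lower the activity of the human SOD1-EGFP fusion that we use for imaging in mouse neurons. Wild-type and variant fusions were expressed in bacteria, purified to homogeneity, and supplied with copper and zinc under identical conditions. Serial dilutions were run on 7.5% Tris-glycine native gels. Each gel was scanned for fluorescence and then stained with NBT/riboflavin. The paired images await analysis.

Clear bands form where dismutase removes the superoxide that would otherwise turn NBT dark, whereas fluorescent bands form only where the tag is present. The ratio of these signals describes a fusion as long as no other enzyme clears the same region.

That condition fails for SOD1-EGFP in mouse cell lysates, where endogenous SOD1 migrates too close on this gel system and a tdTomato fusion is needed. Our samples are purified proteins and contain no mouse SOD1. We will therefore analyze the EGFP fusions as they are.

We will align each image pair and select dilutions at which both signals respond linearly. After identifying monomers, dimers and oligomers, we will measure the same species in every lane. The primary outcome will be background-subtracted clearing divided by the corresponding fluorescence, expressed relative to wild type on that gel. Dimer fraction will be a separate outcome.

Because variants may take up copper differently, we will interpret the ratio as activity per soluble fusion under these loading conditions and make no claim about intrinsic catalysis.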